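Dear student,

A hasty reader takes a high antibody result for the blood protein ANGPTL3 to mean plenty of lipase inhibitor. Yet inhibition requires a three-chain assembly, and serum appears to hold mostly inactive single chains. Ordinary assays count both, although they behave well with a laboratory standard consisting mainly of assemblies.

Calipers on a mouse's cheek mislead similarly. They enclose muscle along with a small tumor, and can report a respectable volume where hardly any tumor exists. Both readings are named after one contributor while including another.

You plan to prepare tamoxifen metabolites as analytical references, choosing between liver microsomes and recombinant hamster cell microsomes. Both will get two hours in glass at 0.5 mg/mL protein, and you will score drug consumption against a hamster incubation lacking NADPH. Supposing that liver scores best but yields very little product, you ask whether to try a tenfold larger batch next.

Your score also has more than one contributor. When a background goes unmeasured, it can pass for the thing you want. Drug lost without metabolism is your cheek muscle, and the hamster control, like the antibody standard, can behave well without representing the real sample. Liver preparations can lose considerably more tamoxifen without NADPH, so you could be scaling up a reaction that barely occurs. The parallels cannot tell you that direction, and the reason for it is unknown.

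Non-metabolic loss can differ by tens of percentage points despite glass and matched protein. Your liver score could be entirely background, so don't base even a rough yield on it. Repeat at small scale, giving each preparation tubes with and without NADPH, and measure parent at the start and end. Since you want products, quantify those against authentic standards, subtracting any present in the starting drug. Scale up whichever source actually makes the most.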